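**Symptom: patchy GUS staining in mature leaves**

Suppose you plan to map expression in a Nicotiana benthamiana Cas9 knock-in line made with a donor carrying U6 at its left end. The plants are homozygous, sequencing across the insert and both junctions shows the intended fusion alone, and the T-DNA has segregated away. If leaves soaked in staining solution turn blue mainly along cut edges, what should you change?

The insertion is already complete and sequence-verified, with no donor left in the plant. U6 placement matters while a knock-in is being made, when the right end raises signal in infiltrated leaves and the left gives no detectable gain. It has no bearing on this finished allele.

Color confined to cut edges points to poor substrate penetration. Treat the leaves with ice-cold 90% acetone, rinse, and vacuum-infiltrate X-Gluc solution containing 0.1% Triton X-100. Incubate at 37°C, clear in 70% ethanol, and carry on mapping with this line.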